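Whenever several sources feed one signal, crediting it all to one source produces an overestimate. Consider ANGPTL3, a serum protein that blocks a lipase only as a three-chain complex. Standard immunoassays also recognise its apparently more plentiful lone chains, so they report too much inhibitor, even when routine quality checks pass.

Or consider harmless virus-like particles, measured by centrifuging culture fluid and blotting their shell protein. A mutant unable to assemble them can yield plenty of sedimented protein, probably as aggregates on shed membrane. In both cases, the right protein is detected in the wrong state.

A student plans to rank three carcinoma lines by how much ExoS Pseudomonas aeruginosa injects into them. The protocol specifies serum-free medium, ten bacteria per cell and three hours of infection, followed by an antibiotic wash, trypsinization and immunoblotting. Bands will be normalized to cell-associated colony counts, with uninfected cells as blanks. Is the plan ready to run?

The plan recognises a protein without establishing how it got there. Copies arriving another way will add to the signal, and a blank lacking that route cannot reveal them.

- The target, like the complexes or particles, is ExoS injected from the surface.
- The extra, like the lone chains or aggregates, is probably ExoS held or secreted by internalized bacteria.
- The indiscriminate step is trypsin treatment, which spares both.

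A line could thus come first simply by ingesting the most bacteria.

The plan needs an addition. Even with equal binding, lines can differ severalfold in uptake of this largely extracellular organism, and the band can track uptake. Normalizing to colony counts leaves that problem intact, because they include both locations. Set up matching slides, plus an earlier time before cells round. Stain outside bacteria, fix and permeabilize, then stain all bacteria in a contrasting colour. Record internal and external numbers for about 150 cells per condition. If the bands follow internal numbers, report that association and leave the injection ranking open.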